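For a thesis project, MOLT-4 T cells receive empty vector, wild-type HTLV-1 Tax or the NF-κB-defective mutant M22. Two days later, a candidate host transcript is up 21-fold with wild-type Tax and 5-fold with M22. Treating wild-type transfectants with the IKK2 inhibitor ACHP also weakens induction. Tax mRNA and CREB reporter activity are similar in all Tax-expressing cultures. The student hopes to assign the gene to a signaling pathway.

Question 1. Do the mutant and the drug together establish NF-κB dependence?

No. NF-κB activity sustains Tax protein in T cells, so both can reduce induction by depleting Tax, as can dominant-negative IκBα. Tax mRNA and CREB reporter activity can stay normal while the protein falls.

Question 2. What should the student do next?

She should quantify Tax on a linear-range western blot, using the same cultures and harvest as for RNA. Findings differ among laboratories, so depletion needs checking. If Tax is lower, she should transfect decreasing amounts of wild-type plasmid into untreated cells, topping up with empty vector, and plot induction against measured Tax protein.

Question 3. Suppose wild-type Tax gives 6-fold induction at the protein level M22 reaches. What follows?

The fraction retained is (observed fold change − 1)/(expected fold change − 1), or (5 − 1)/(6 − 1) = 0.8. This is near one, so Tax loss could explain most of the defect. A value well below one would support a further role for NF-κB.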